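Infiltrate a leaf with the reducing agent DTT, and its fluorescent peroxide sensor should drop to a minimum. That sets the zero of your scale. In leaves with altered redox balance, however, DTT can oxidise the sensor, probably by provoking peroxide production. Zero is then set too high, and oxidation is understated.

Now take urine, where metabolites are divided by osmolality, the overall solute concentration, to correct for dilution. When people drink heavily, osmolality falls, and any signal that stays flat appears to climb. In both cases, the supposedly neutral standard responds to the very circumstances being compared.

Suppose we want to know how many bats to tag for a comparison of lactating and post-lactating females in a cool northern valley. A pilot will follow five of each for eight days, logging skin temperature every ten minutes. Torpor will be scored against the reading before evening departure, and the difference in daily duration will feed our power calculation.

Our standard for normal comes from the animal whose cooling we are measuring, and when a standard follows the signal, the gap between them shrinks. The departure reading is our DTT zero, and reproductive class, like drinking, can shift it. Post-lactating females are particularly prone to low readings, so we would undercount their torpor and size the study around a distorted difference.

Bats in cool places can remain cold for days, and some leave without ever registering warm skin. Neither the mode nor the departure reading is dependable. So before calculating power, pool each bat's readings, take the 80th percentile, subtract 3°C, and score torpor when at least two consecutive readings fall below that. These numbers are practical choices without physiological validation. The percentile works only if more than about a fifth of readings are warm, so inspect every trace. Treat durations from bats that fail as lower bounds, and calculate sample size with and without them.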